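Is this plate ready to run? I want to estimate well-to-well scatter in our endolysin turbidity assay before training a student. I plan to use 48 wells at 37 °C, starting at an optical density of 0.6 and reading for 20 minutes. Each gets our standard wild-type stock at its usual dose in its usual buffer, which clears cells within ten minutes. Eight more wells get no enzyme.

Best answer: A short, fixed window is worth questioning, because it can make a late responder look like a nonresponder. For that to happen, though, some samples must be slower than those the window was chosen for. With endolysins, mutation, dilution or an unfavourable buffer can introduce a lag, sometimes exceeding an hour, so that an active enzyme gives a flat trace in a brief run.

Your plate contains none of these. Every reaction repeats the very condition known to finish in half your recording time, so run it as written. Read often enough to get several points on the decline, correct for the enzyme-free wells, and report the mean and coefficient of variation of the steepest slopes.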